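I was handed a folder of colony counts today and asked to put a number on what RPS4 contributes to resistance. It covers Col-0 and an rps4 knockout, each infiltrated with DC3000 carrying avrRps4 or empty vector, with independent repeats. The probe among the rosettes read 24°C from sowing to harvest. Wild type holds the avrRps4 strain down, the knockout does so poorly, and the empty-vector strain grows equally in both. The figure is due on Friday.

Could backup resistance be shrinking the difference? That happens in Columbia around 22°C, where SNC1 and other defenses can cover for missing RPS4. These leaves stayed at 24°C, though, and wild type still resists, so the ordinary comparison will do. Labs differ on that window, so I'll check that the pattern holds in each repeat. For each genotype, I'll subtract the mean log10 avrRps4 count from the mean log10 empty-vector count. Then I'll report the wild-type value minus the knockout value as RPS4's contribution in Col-0 at 24°C.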